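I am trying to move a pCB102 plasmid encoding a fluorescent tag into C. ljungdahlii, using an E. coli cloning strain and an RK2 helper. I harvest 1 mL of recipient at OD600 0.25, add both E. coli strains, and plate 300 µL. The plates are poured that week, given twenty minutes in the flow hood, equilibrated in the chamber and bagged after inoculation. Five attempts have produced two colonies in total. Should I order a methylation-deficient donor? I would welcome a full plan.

Keep your donor, since Dam and Dcm methylation seem to matter little in this species. The first things to change are the water on the plate and the number of cells.

Twenty minutes in a hood dries only the surface, and the bag then preserves the moisture. Agar dried for days probably works by drawing liquid away and holding the partners together. You also have only 0.25 OD units of recipient (OD600 × mL), about fortyfold too little for an event that occurs in roughly two cells per million.

1. Pour rich 1.5% agar without antibiotics. Leave the plates unsealed and upside down at 37 °C for one to two days, or age them for two weeks. Then make them anaerobic.
2. Grow the recipient to OD600 0.2–0.3 and both E. coli strains to 0.2–0.5. Per mating, take about 40 mL of recipient, 40 mL of donor and 10 mL of helper, aiming for 4.5–12, 2–20 and 5 OD units, respectively.
3. Pellet the E. coli, give them a last wash in anaerobic medium, and take them up in about 100 µL.
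4. Loosen the recipient pellet in its own residual liquid and add the E. coli, staying as close to 100 µL as you can.
5. Spread the slurry and incubate it anaerobically at 37 °C for 12–20 hours. Leave the bag off and let the mixture dry completely.
6. Scrape the cells into 2–3 mL of medium. Embed them in selective medium containing 1.5% low-melting agarose at about 37 °C, because new transconjugants can struggle on surfaces. Look for colonies after three to seven days.
7. Recover the plasmid into E. coli and check it by digestion.

These cell amounts are working values, and the size of the drying benefit is not well established. To find it, distribute equal cell numbers from one mixture over fresh and dried plates at two volumes, in triplicate. Adopt whichever treatment gives the most transconjugants per recipient.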